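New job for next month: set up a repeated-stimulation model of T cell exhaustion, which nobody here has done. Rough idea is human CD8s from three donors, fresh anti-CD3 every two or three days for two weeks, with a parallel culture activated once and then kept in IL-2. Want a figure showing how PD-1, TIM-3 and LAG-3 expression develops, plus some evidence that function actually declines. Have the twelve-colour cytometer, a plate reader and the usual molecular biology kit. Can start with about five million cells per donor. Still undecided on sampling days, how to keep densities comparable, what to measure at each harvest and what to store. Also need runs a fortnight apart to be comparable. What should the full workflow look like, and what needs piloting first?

I would activate everything together, split into chronic and rested arms on day 2, and sample on days 0, 2, 7, 10 and 14. First run a full pilot on spare donor cells, comparing plates coated with 1 and 5 µg/mL OKT3. Choose the dose that reduces function while keeping viability above about 70%, and use the pilot to titrate antibodies and check recovery after freezing.

Freeze each donor's cells in two or three vials so every run starts alike. Thaw, rest overnight, and activate with coated anti-CD3 plus 1 µg/mL soluble anti-CD28. Keep both arms in RPMI with 10% serum and 50 IU/mL IL-2. On days 2, 4, 7, 10 and 12, count and reseed both at 0.5 million live cells/mL, moving the chronic arm onto freshly coated plates and controls onto uncoated ones. Record cumulative expansion.

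At each harvest, stain 100,000 cells for viability, CD8, PD-1, TIM-3, LAG-3 and CD39, adding TOX and TCF1 with a transcription factor buffer. From day 7, store spare viable cells and RNA pellets.

Measure total TIM-3 too. Late effectors in IL-2 can hold much of it inside, so surface signal may fall while the total rises. Whether this happens under chronic stimulation is uncertain, so pilot both arms. Surface stain, fix and permeabilise two aliquots, then restain one with the same TIM-3 conjugate for the total. Check background on unstimulated Jurkat cells, and confirm the trend by blotting lysates saved at each harvest.

Activation alone raises all three receptors, so function is your real evidence. On days 7 and 14, rest both arms without anti-CD3 for 24 hours, then restimulate equal live numbers with anti-CD3/CD28 for five hours with brefeldin A. Stain for IL-2, TNF and interferon gamma, expecting IL-2 and TNF to fall first. Include unstimulated wells and PMA/ionomycin, which bypasses a downregulated TCR. Freeze 24-hour supernatants from wells without brefeldin for ELISA.

Between runs, keep serum, IL-2 and antibody lots constant, set the cytometer to bead targets, and stain a frozen aliquot of activated reference cells. Include all three donors in every run so that donor and batch are not confounded.

Plot each receptor's median fluorescence (surface and total separately for TIM-3) and the surface triple-positive percentage over time, with one line per donor and arm, alongside cytokines and expansion. If coated plates prove inconsistent, switch to CD3/CD28 beads replaced at each feed.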